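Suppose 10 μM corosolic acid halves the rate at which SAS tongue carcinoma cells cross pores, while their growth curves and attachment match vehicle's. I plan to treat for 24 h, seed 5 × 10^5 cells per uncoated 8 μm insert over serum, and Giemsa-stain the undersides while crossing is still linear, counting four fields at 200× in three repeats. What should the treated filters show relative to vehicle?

The treated filters should show about half as many Giemsa-stained cells per field on their undersides as the vehicle filters. If vehicle gives 200 cells per field, for example, expect roughly 100 with corosolic acid, with some scatter between fields and repeats.

The number underneath depends on how many cells attach on top, how quickly they cross and how long you allow. You are seeding equal numbers, attachment is the same, and you are stopping while accumulation is still linear. Halving the crossing rate therefore halves the count, because the vehicle cells have not yet reached a plateau that would let the treated cells catch up.

A compound that killed cells or slowed division could also leave fewer cells beneath the filter. To explain this result, though, it would have to produce something approaching a twofold deficit in viable cells during the assay, and that would be obvious in the growth curves. Yours match vehicle, and counting the cells at seeding also evens out any difference from the 24 h pretreatment. Any division after crossing will increase both counts by about the same factor.

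Average the four fields for each filter and treat the three independent repeats as your replicates. You should obtain a treated-to-vehicle ratio near 0.5, which you can read as reduced migration towards serum, since the uncoated filters present no matrix barrier to invade.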